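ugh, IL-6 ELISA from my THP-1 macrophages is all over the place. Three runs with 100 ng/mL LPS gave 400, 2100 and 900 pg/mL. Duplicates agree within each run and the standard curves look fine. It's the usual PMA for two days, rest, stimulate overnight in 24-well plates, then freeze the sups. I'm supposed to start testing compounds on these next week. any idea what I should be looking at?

I'd look at the differentiation first. Good duplicates and curves point towards the cells, and THP-1 responses shift a lot with passage and how crowded the flask was before PMA. Use one frozen batch over a narrow passage range, kept at 0.2 to 0.8 million/mL. Then fix the routine, for example 250,000 cells per well, 25 ng/mL PMA from single-use aliquots for 48 h, gentle washes and a 48 h rest. Check attachment before stimulating, since cells lost in washes mean less IL-6.

Next is the LPS, which aggregates and sticks to plastic. Stay with one lot, vortex well and dilute fresh. Keep the serum lot constant too, and make "overnight" exactly 18 h in the same volume.

The quickest check is to rerun leftover sups from all three runs on one plate at two dilutions. If the spread vanishes, suspect standard preparation or dilution errors. If it persists, it's the cultures, so compare old and fresh LPS on your next batch. If things stay erratic, test for mycoplasma and thaw an early vial.

You can probably still start next week, as some variation between runs is normal. Put unstimulated, LPS plus vehicle and 100 nM dexamethasone plus LPS wells on every plate, and express results as percent of vehicle across three differentiations. Measure viability too, so toxicity doesn't pass for inhibition.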